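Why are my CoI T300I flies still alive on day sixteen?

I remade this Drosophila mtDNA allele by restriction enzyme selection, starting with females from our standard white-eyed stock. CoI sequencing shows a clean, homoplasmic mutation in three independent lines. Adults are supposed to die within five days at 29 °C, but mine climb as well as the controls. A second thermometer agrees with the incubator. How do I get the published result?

Best answer: Most people would first isolate more lines or backcross to males from the published stock. Neither is likely to help, because new lines from the same mothers share the same mitochondrial background, and fathers do not supply mtDNA.

Sequence CoIII and read residue 109. T300I kills at 29 °C when that residue is leucine. With proline, which most stocks have, including the w1118 that has been tested, lifespan, climbing and ATP are essentially normal. Neither variant causes trouble alone, so your donor would have looked fine either way.

If you find proline, keep these lines as suppressed comparisons and start again. Compare the full mtDNA coding regions of your available cultures with the original mutant's, and choose the closest match that is homoplasmic for leucine. Include your germline drivers, since the original came from one. Keep that lineage on the female side throughout, adding transgenes through males.

Then verify both sites and homoplasmy, backcross mutant and donor control to one nuclear background, and try a few vials at 29 °C before scaling up.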